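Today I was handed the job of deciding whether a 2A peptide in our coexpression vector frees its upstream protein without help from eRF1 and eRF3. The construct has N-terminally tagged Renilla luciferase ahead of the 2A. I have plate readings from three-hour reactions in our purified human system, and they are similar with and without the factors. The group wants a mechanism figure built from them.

The easy argument is that unchanged light means factor-independent release, but an ordinary stop codon might give me the same readings. With hours available and no competition from eRF1, a mismatched tRNA can apparently take the ribosome onward, leaving active luciferase with a tail. Not every lab sees this, so I need to find out whether we do.

My essential control is therefore the same reporter with a plain stop, in the same mixture. I will map its next in-frame stop and transcript end, convert the distances at 0.11 kDa per codon, and choose the gel accordingly. Then I will blot both constructs, with and without factors, before and after RNase A. A neutral-pH gel and a known stalling construct will help me recognize peptidyl-tRNA.

If the plain stop gives longer, RNase-resistant products on omission while the 2A product keeps its size and yield, I have support for independence. If the control does not shift, I cannot make that claim. Either way, I will probe our cell-derived components for both factors before drawing the figure.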